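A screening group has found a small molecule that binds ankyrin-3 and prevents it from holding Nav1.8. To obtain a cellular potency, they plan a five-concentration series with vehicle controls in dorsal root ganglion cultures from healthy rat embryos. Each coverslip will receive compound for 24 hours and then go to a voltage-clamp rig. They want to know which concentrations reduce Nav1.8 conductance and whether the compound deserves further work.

**Question 1. What is missing from the design?**

The neurons need to be sensitized. Disrupting this interaction lowers conductance after cAMP stimulation or nerve injury, but has little effect at rest. Protein kinase A is thought to bring additional channels to the surface, where ankyrin-3 prevents their removal. Without that extra population, an active compound could give a flat curve, and more cells would be unlikely to rescue it.

**Question 2. How should the experiment be run?**

1. Establish which concentrations are nontoxic in stimulated neurons, and pretreat for 24 hours.
2. Immediately before recording, incubate most coverslips, including vehicle controls, in 250 µM 8-Br-cAMP for 30 minutes at 37°C. Reserve small unstimulated groups for vehicle and the highest concentration.
3. Stagger the incubations, use short and equal recording windows, and interleave same-day controls.
4. Clamp neurons smaller than 30 µm in sodium-isolating solutions with 500 nM tetrodotoxin, compensating 60–80% of series resistance.
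5. Apply 100 ms pulses from a −70 mV holding potential, covering −60 to +60 mV in 10 mV increments.
6. Obtain Gmax = Imax/(Vtest − Vrev), where Imax is peak current density, Vtest is the voltage producing it, and Vrev is the sodium reversal potential.

One comparison requires roughly 16 × (SD/difference)² cells per group, and five concentrations require more.

**Question 3. How should the outcome be judged?**

First confirm that stimulation increased conductance in vehicle controls. Then compare each concentration with stimulated vehicle using culture-adjusted confidence intervals. Expect a partial reduction, perhaps a third, without making that a pass mark. Reject the compound only if sensitization worked and the intervals exclude a prespecified minimum effect. Repeat inconclusive runs. Suppression at rest calls for checks on toxicity and direct block. The evidence is thin and comes from peptides and knockdown, so calibrate expectations with a known active peptide.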